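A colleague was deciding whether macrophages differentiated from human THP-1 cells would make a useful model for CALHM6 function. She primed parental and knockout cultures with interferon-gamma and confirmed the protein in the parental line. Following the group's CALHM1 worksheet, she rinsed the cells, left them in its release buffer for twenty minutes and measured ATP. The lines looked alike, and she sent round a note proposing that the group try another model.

Repeat the experiment by letting ATP accumulate for three hours in normal calcium-containing medium, with poly(I:C), LPS and ARL 67156 present for the entire period. Her worksheet's buffer works by stripping away calcium. That is right for CALHM1, but CALHM6 gives no measurable response to such brief treatment even when plentiful. The likeliest explanation is that it is held inside the cell pending recruitment to the surface. Her blot therefore cannot make the negative result a reason to abandon the line.

For the repeat, she should prepare differentiated but unprimed cells at roughly 150,000 per well in 48-well plates, or about 50,000 in 96-well plates by area scaling. The two lines need matching densities, since contact could influence release. Their medium should retain its calcium and magnesium and contain no chelator.

Test wells receive a single addition giving 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which restrains ATP hydrolysis while release proceeds. Baseline wells of each line receive just the inhibitor. The plate then spends its three hours at 37°C with no rinse or medium change, either of which would remove the signal. She should measure the supernatants with luciferase, using a nanomolar calibration series in that same medium, and report (test − baseline parental) − (test − baseline knockout).

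Any difference will probably be small enough for a few ruptured cells to imitate, so she needs an LDH assay. She should also add known ATP to spare wells and see how much remains after three hours, as her serum may degrade it.

The conditions come from sparse work in mouse macrophages, so she should sample several time points in THP-1 cells. Keeping the priming would be a further untested variation and would still call for both stimuli during collection. Even a clear difference would leave open what gates CALHM6, whether calcium is necessary, and whether ATP travels through the channel itself.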